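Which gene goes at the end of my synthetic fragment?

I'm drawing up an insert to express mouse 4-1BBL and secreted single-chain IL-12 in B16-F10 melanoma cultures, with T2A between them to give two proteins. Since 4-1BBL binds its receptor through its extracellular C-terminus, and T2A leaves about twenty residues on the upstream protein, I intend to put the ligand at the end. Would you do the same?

Best answer: Put 4-1BBL at the front, and assay both proteins. Protecting the C-terminus sounds sensible, but in B16-F10 cultures the IL-12, T2A, 4-1BBL arrangement leaves barely any ligand staining on the surface. The cytokine still comes out well, so testing the medium alone would reassure you falsely. The mechanism hasn't been settled.

Draw the fragment as 4-1BBL with its membrane anchor intact and its stop codon deleted, then T2A, then IL-12 with its leading signal peptide and a stop codon. Don't give the ligand a signal peptide.

Transfect this alongside a mix of the two single-gene plasmids and a negative control, matching total DNA. Two days later, stain unpermeabilized cells for flow cytometry and run an IL-12 ELISA on the medium.

In this line you get about as many ligand-positive cells as with the mix, and IL-12 is still secreted. Expect around sixfold less interferon-gamma than with the mix if you add spleen cells, but don't abandon the construct for that alone. Order the ligand-first fragment.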